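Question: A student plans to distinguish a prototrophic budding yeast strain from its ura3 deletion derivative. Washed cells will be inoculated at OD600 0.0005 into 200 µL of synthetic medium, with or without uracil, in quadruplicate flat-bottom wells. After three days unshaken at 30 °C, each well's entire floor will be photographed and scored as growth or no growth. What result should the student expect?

Model answer: A thin inoculum left undisturbed grows in patches, which can mislead any method that estimates a total from part of the area. In a plate reader, yeast seeded this sparsely give discordant OD curves, because their microcolonies fall differently under each well's beam.

That error requires the position of the colonies to influence the result. Microcolonies may well form here, but the photograph includes the whole floor, and growth anywhere earns the same score. Rearranging the colonies could not change a single call.

The prototroph should grow in all eight of its wells. The deletion strain cannot make its own pyrimidines, so it should grow in the four wells with uracil and fail in the four without. The student should inoculate and score the plate as planned.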